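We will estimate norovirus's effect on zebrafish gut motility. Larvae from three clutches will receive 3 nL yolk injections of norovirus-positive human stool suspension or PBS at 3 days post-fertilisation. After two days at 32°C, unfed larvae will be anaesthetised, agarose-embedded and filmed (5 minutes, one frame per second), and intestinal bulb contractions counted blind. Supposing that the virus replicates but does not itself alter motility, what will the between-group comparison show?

Your groups differ in stool material as well as virus, so the main question is whether that material could still affect contractions two days later. Bile acids, microbial metabolites and endotoxin can all influence the gut. However, you are giving only 3 nL of a diluted, presumably clarified suspension, into the yolk rather than the gut lumen. Small molecules have 48 hours to be metabolised or cleared, and zebrafish are relatively insensitive to endotoxin. A lasting effect would probably require live bacteria growing in the yolk or sustained inflammation, which would usually show as cloudy yolks, oedema or deaths. In healthy-looking larvae, I think that is unlikely.

Anaesthesia and embedding may lower contraction rates, but both groups share them. One frame per second is also ample for contractions that occur roughly once or twice a minute.

You should therefore expect similar contraction frequencies in the two groups, with no systematic difference beyond larval and clutch variation. Viral replication alone wouldn't change that under your assumption. If a difference did appear, an inactivated aliquot of the same stool would be a useful follow-up before attributing it to infection.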